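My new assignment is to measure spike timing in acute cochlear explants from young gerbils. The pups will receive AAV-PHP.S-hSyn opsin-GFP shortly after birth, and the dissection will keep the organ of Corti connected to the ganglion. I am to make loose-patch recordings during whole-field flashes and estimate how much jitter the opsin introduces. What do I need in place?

Before patching anything, I need counts of total and GFP-positive inner hair cells. I would have trusted hSyn, but there is an AAV-PHP.S construct using it that labels most of these cells in neonatally injected gerbil ears. Mine could too. My flash covers the whole explant, so I might mistake synaptic jitter for opsin jitter, even in a green neuron.

I will set aside about three ears at our dose and one from an uninjected pup, since the other ear of an injected pup may contain virus. Each turn gets stained for GFP, calretinin and parvalbumin. In 30 µm stacks, my cutoff will be the non-neural background mean plus two standard deviations. A dark row only reassures me if it is complete and the neurons are labelled.

If hair cells express, I will report both populations and try tenfold less vector, though nobody has established that this restores specificity. I will start the timing series once the row is spared with useful neuronal labelling, and switch capsid or cassette if dilution cannot achieve that.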